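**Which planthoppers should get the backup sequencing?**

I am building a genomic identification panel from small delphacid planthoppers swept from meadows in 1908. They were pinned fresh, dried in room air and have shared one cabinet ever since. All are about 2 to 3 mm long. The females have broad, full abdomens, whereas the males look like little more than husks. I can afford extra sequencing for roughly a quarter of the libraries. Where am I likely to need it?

Those full abdomens were left to dry in room air. Bulkier bodies may stay damp and decay longer, and sharing a cabinet would not erase that damage. Provisionally hold most of your backup for the females. Preservation seems to beat tissue mass in such tiny insects, and even a 1 mg male can yield a good genome after a century. This expectation comes from fruit flies, and reports are mixed, so test it before spending. Run all libraries shallowly and compare insert length, mapped fraction and duplication between sexes from each meadow.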